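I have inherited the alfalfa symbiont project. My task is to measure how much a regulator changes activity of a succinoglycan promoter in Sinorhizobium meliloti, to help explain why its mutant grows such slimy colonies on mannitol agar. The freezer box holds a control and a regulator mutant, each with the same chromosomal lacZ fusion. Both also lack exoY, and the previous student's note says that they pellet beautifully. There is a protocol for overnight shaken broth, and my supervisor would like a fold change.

What would that fold change describe? These strains make no succinoglycan, and I am trying to explain slime. I am tempted to say that exoY drops out of the ratio, but that assumes the regulator acts identically with synthesis blocked. A deletion like this can make a negligible effect look substantial. The evidence is thin and comes from another species, so I will have to check ours directly.

First I need the fusion in a wild type and a regulator mutant with every exo gene present. I will grow those beside the freezer pair on the same mannitol agar, at the temperature where the slime appears, since broth could give another answer.

I will scrape up cells and slime together, homogenise them, and take OD600 from the sample I assay, with total protein as a check if it stays lumpy.

My supervisor gets the intact mutant-to-wild-type ratio, its confidence interval and the absolute difference. Whether exoY alters that ratio is a second result, which I will get from the interaction in a two-way ANOVA on log activity.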